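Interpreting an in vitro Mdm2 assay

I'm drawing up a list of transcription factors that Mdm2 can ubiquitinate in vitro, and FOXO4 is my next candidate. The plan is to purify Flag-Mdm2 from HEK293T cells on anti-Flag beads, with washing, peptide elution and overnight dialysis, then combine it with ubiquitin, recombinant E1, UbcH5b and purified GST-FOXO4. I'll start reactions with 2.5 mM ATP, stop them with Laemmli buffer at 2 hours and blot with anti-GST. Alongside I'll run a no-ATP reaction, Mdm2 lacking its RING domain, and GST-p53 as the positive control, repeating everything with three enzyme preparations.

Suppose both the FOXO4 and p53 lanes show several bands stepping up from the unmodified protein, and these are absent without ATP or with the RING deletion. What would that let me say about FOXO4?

The GST tag does more than provide an epitope, since it also carries lysines that could accept ubiquitin. To explain your ladder without FOXO4 recognition, though, Mdm2 would have to modify GST efficiently by itself, and free GST is generally a poor substrate. Some tag modification after FOXO4 recruits the ligase is possible, but tag-only modification is unlikely. A GST-only lane would be a cheap confirmation.

The anti-Flag beads can also bring along HEK293T proteins, including MdmX. A contaminating ligase would have to survive washing, dominate the reaction in three preparations and disappear with the RING deletion. Mdm2 itself is the much likelier source, even if some MdmX assists it.

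The remaining steps offer little that could imitate your result. Residual Flag peptide has no ligase activity, and dialysis could weaken the zinc-dependent RING, but the p53 ladder shows that it survived. Reducing Laemmli buffer removes ubiquitin thioesters while preserving linkages to lysine. Anti-GST will not see Mdm2 autoubiquitination, and provided your E1, E2 and ubiquitin lack GST tags, bands stepping up from the fusion belong to it. Aggregation during incubation would not require both ATP and the RING.

You could therefore add FOXO4 to your list, stating that Mdm2 ubiquitinates GST-FOXO4 in vitro with UbcH5b in an ATP- and RING-dependent manner. The steps could be a chain or single ubiquitins on several lysines, so call it ubiquitination without specifying the type. Methylated or lysine-free ubiquitin would help distinguish these if you later need to know.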